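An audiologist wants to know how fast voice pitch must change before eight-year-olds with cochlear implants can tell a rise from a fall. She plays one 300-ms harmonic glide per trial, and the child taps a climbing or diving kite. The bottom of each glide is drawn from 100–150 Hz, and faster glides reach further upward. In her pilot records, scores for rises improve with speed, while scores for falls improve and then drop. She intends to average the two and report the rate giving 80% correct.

**1. Why would the fastest falls be missed?**

Children answer partly by how high the sound is overall. Fast falls start very high, so they attract "up" responses. Randomizing the base makes height uninformative without stopping its use. Averaging hides this, and a constant bias term cannot correct a bias that changes with the stimulus.

**2. What should she play instead?**

She should draw one base per trial and build a rise and a fall, both spanning base to base × 2^(rate × 0.3), with rate in octaves/s. She plays either as a reference, then its copy and its reversal in random order, and asks which differed. Because all three share a range, height offers little reason to favor either answer.

**3. How should she define threshold?**

Children may plateau below 80%, so she should fit each target direction with a Weibull function of log rate that allows generous lapses. Threshold is where z(P_rising) + z(P_falling) = 0.77, with z the inverse normal function. Expect roughly 2.5 octaves/s, although evidence is limited and each child's transition needs bracketing.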